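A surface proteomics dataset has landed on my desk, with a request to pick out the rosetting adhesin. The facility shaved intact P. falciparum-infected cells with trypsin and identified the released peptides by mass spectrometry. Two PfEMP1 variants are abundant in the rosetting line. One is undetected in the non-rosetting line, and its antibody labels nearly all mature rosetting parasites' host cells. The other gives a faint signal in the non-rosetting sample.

These data arise by pooling peptides from cells selected whole, so any passenger displayed beside the adhesin is enriched too. Exclusivity and widespread staining therefore can't choose my winner, and a faint control signal can't eliminate one.

I'll make NTS-DBLα from both variants together, test erythrocyte binding, and compare their antibodies for rosette disruption against irrelevant IgG. I'll assign the adhesin where both results agree with surface staining. Co-display has little evidence behind it, so I'll check by two-color staining with cross-adsorbed antibodies.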